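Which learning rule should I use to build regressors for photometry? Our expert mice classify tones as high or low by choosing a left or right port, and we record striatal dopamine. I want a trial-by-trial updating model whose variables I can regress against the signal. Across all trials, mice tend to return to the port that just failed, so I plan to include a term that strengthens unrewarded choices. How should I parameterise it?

Choice records like yours often arise from two alternating modes: listening, with few errors, and visiting one port regardless of the tone, with many. Mixed together, they can show repetition after failure even when listening mice switch. Your new term, and its dopamine correlate, might just track disengagement.

Establish the sign first. Regress choice on tone, session bias, and seven lags of rewarded and failed choices, each coded right +1, left −1, otherwise zero. Be suspicious if failure weights remain positive with little decay, or if returning becomes likelier as failures accumulate.

Then fit a GLM-HMM (hidden states, each with logistic tone and bias weights), choosing one to four states by cross-validation across sessions. Label trials engaged when the posterior exceeds 0.8 for a state with a steep psychometric curve. Refit each group with its original lags, and base your learning rule on the engaged weights.

The flip has only been shown in one task. Test yours by repeating both diagnostics and running everything on simulated state-switching mice lacking history effects, because selection alone can mimic switching.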